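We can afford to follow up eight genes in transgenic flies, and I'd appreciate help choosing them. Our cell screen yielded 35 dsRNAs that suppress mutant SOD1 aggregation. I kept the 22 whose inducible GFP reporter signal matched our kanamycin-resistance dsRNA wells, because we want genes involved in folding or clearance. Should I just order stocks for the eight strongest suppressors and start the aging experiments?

Each reporter score reflects two dsRNAs, the candidate and the reference. If your reference lowers expression through an unintended match, candidates matching it do too, and your strongest suppressors may simply make less SOD1.

Before ordering, measure per-cell GFP with that reference, an unrelated control and no dsRNA, using equal induction and independent repeats. If they agree closely, choose your eight. If only your reference is low, multiply the scores by its fraction of the untreated signal, rerank provisionally, and retest expression and aggregation against a validated control. Buy stocks from that revised list.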